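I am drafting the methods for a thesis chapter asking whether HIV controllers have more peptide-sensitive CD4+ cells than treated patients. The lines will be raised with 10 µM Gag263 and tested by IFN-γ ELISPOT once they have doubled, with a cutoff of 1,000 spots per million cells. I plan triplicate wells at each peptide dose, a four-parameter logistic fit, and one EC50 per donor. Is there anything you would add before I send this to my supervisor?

The detail I looked for first was your peptide. When lines like these are raised against Gag293, controllers and treated patients have similar EC50s even though controller lines stay positive at far lower doses. That situation calls for comparing the lowest concentration giving twice background, and then checking the difference on curves scaled to their own maxima.

You are working with Gag263. For that peptide, responses at the dilute end do not distinguish the two groups, so the extra analysis uncovers nothing that EC50 has missed.

Your draft can therefore stay simple. Run the triplicates with no-peptide wells for each line, subtract background, and fit spot counts against log concentration. Look over each fit to see that the doses cover the rise of the curve well enough to locate its midpoint. Then compare log EC50 between groups, with the donor as the unit of analysis, and give the difference with a confidence interval. Send the chapter on with EC50 as its avidity measure.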